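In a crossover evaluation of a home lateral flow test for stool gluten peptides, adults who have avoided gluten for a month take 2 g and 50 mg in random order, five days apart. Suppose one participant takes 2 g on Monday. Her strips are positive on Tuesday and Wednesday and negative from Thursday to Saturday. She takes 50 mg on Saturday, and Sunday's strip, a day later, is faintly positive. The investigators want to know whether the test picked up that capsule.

1. Do three negative days show that Monday's gluten had cleared?

No. Excretion after gram doses is intermittent and can resume a week or more after ingestion.

2. Does the faint line point to the smaller dose?

No. Late excretion and fresh small doses give similar concentrations.

3. How should Sunday be scored?

Time it from both doses. It falls within 0.5–3 days of 50 mg and within the eight or more days allowed for 2 g, so record "indeterminate, possible carryover". These windows are provisional, so check them for strips in people given only 2 g.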